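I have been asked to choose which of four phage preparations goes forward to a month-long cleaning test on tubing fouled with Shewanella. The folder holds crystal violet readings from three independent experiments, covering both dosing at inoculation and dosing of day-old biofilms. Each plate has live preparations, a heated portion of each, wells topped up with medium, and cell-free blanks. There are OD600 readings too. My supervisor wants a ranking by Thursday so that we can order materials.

The ranking depends on what I divide by. Pairing each preparation with its heated portion is tempting, but heated stock can increase biofilm by itself. A candidate could then win simply because its control grew the thickest film. I could also overlook one that encourages attachment, which would be a poor choice for tubing that gets recolonized.

1. I will confirm that the medium wells received the same volume at the same time as the treated wells. If they did not, I need new plates before choosing.
2. For each experiment and dosing schedule, I will subtract blanks and average the live (P), heated (H), and medium (U) wells.
3. I will score each candidate as 100 × (P − U) / U. Negative scores mean less biomass. This is the number that drives the decision.
4. I will list 100 × (H − U) / U beside it as the result of a separate treatment. I will not subtract it from the live score, since I cannot assume unheated stock carries the same background effect.
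5. I will examine H/U for every preparation. Experience elsewhere is mixed, so our heated stocks may prove neutral. A ratio above one tells me the factor by which the paired calculation would have divided that candidate's fold change.
6. I will rank candidates by their scores on day-old biofilms, see whether the order holds across experiments, and flag any that increase biomass when added at inoculation.
7. For flagged candidates, I will check OD600 and request microscopy for dead cells and extracellular DNA, because killing and heavier staining can occur together.

My recommendation will apply to whole preparations. Crediting the phage particles themselves would take purified phage or a phage-free lysate comparison. If none reliably leaves less biofilm than medium does, I will say so before we order anything.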